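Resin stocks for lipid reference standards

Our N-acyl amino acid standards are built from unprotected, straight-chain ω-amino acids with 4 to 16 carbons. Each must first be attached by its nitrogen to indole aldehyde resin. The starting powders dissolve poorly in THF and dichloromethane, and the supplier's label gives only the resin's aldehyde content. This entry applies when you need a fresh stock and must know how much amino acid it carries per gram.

Load by reductive amination in 3:2 acetic acid/methanol over 3 Å molecular sieves. Do not substitute trimethyl orthoformate merely because the medium is acidic, as this can cost about two thirds of the loading. That estimate rests on little evidence, so try both on small portions when introducing a new chain length.

1. Fully dissolve 20 equivalents of amino acid in 7.5 mL of glacial acetic acid. Although acid protonates amines, the reaction works with this excess, and no salt or ester needs preparing.
2. Combine with 150 mg of resin (about 0.12 mmol) and 5 g of sieves in 5 mL of anhydrous methanol. The sieves take up water to favor the imine. Use beads, which separate easily.
3. Shake horizontally in a 50 mL polypropylene tube at 37 °C for 18 hours to keep the solids mixed.
4. Decant the suspension, leaving the sieves behind before reduction. Rinse them repeatedly with the same supernatant to retrieve resin without adding solvent.
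5. Reduce the imine with 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol, stirring for 18 hours at room temperature. Vent in a fume hood, since hydrogen evolves and HCN can form. Dispose of liquids as cyanide waste.
6. Wash with methanol until free of dust and dry to constant weight. Extra mass would depress the calculated loading.
7. Swell in DMF and treat with Fmoc-OSu (3 equivalents) and DIPEA (9 equivalents) for 2 hours, which protects the amine and provides a UV label. Wash with DMF, methanol and plenty of dichloromethane.
8. Mask the carboxyl for later couplings with trityl chloride (2 equivalents) and DIPEA (10 equivalents) in dichloromethane for 18 hours, then wash and dry. When needed, unmask it with acetic acid/methanol/triisopropylsilane (80:15:5) for 1 hour.
9. Assay every stock, because batches vary. Treat a weighed sample with piperidine and read A at 301 nm in a 1 cm cell. Loading (mmol/g) equals A × volume (mL) × dilution factor / (7.8 × sample mass in mg).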